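"No correlation with head motion, so the data are clean." That inference can fail in brain imaging. After bad frames are cut, average motion describes only the frames you kept, and estimated connections between brain regions may still track the amount you cut.

Now picture a labelled membrane protein complex, partly digested and spun through a gradient. Its main band looks normal, but a strongly labelled piece may stay behind, possibly freed by detergent. Count only that band and you understate the piece's contribution. The mechanisms differ, but each time a reassuring check overlooks a selective loss.

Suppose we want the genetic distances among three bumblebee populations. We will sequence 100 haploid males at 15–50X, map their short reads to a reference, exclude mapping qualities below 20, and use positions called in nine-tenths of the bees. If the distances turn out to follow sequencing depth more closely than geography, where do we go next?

Notice that we are keeping observations according to how reliably they can be recovered. That favours the ordinary whenever oddities are harder to recover. In fruit flies, variable positions drop out most, and insisting on completeness weakens the depth correlation while stripping away most variation. Those positions are our stranded protein piece, and that correlation is our motion check. A stricter rule could make the bees look clean and falsely alike.

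For bees this remains a suspicion, so tighten the rule in stages and watch per-site diversity and distance to the reference. Declines would reveal selective loss.

Then deal with depth through which bees you include. Let every pair use all the positions it shares, plot distance against depth, and locate the plateau. Estimate population distances from bees on that plateau, gaps and all, and reserve the shallower bees for comparisons at matched depth.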